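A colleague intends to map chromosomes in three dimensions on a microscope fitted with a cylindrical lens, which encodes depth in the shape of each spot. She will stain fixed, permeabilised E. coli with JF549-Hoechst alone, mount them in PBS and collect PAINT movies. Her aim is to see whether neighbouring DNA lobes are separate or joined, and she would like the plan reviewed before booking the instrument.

A quick reconstruction could show two close lobes as one, since dim spots are poorly located and PBS costs this probe photons. It is brighter in Tris with cysteamine (MEA), with similar binding times. She should expect a smaller improvement than the one-third drop in localisation uncertainty that JF503-Hoechst gives, and should measure her depth precision on this instrument. She has no photoactivatable protein for the thiol to impair. I recommend replacing PBS with fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, brought to pH 8.0 after adding the MEA.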